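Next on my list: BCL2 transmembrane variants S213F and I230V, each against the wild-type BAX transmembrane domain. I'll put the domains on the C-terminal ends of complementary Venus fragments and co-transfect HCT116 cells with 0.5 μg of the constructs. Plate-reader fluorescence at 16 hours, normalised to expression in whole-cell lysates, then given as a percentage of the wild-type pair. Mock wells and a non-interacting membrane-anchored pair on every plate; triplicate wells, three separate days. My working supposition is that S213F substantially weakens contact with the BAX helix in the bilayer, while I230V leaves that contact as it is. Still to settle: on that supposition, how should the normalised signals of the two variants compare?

I am borrowing a method developed on soluble interacting proteins, so I should ask what it assumes. It needs both fragments in the same compartment and close enough to fold together. BCL2 and BAX are naturally tail-anchored, and putting their helices at the C-termini preserves that arrangement, leaving both Venus halves in the cytosol. Both helices can reach the mitochondrial outer membrane. S213F could alter targeting, which lysate normalisation would miss, but it would have to displace a large share of the protein to dominate. One substitution that keeps the anchor hydrophobic is unlikely to do that, and the conservative I230V is less likely still.

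The method also assumes that chance encounters are rare compared with specific ones. That is less secure in a membrane, where proteins are concentrated in two dimensions and assembled Venus stays locked together. To erase the difference, though, complementation would have to approach completion even for weak partners within 16 hours. My non-interacting anchored pair tests this: if it sits well below wild type at comparable expression, the assay has room to show weaker binding. I expect some compression of the difference, with the ranking preserved.

On my supposition, then, S213F should give a clearly lower normalised signal than I230V, which should stay near 100% of the wild-type pair. S213F should fall towards the non-interacting control, probably remaining above it, and I cannot predict an exact percentage or read it as a proportional change in affinity.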